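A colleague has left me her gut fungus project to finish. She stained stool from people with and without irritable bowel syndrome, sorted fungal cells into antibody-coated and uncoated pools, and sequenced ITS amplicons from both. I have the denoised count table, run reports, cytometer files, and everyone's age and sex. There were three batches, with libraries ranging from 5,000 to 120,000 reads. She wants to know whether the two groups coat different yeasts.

My habit would be to rarefy to 5,000, score coating and compare groups. The flaw is that equal final totals can conceal a lasting effect of unequal starting totals. If denoising removed a rare yeast from someone's shallower pool, subsampling won't bring it back, and it will look enriched in the other pool. That mechanism is only plausible, and I don't know the size or direction for ITS data. I need to check.

So my first job is to take the raw totals from the run reports and write down rel_depth = log2(coated reads / uncoated reads) per person. I'll plot it by group and batch. If the groups sit almost entirely apart, I must ask for resequencing or describe the result as confounded.

Then I can rarefy and discard taxa absent from three quarters or more of the samples in any batch. With pos and neg as coated and uncoated proportions plus a pseudocount, my score is −(log pos − log neg) / (log pos + log neg).

Does imbalance shape those profiles? I'll test it and batch using PERMANOVA on Euclidean distances, then test group after both, shuffling within batches. For individual yeasts, I'll control the false discovery rate on this model:

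score ~ group + rel_depth + batch + age + sex

The scores won't be normal, so hits need bootstrap support, as well as a consistent sign across batches. I can't count on batch correction software to handle this.

Next I'll plot each hit against rel_depth within groups. I'll distrust any that fades after adjustment, among similarly imbalanced samples, or without zeros. Since the score also depends on abundance, I'll repeat with log2(pos/neg) and a half-read pseudocount, here 0.0001. Environmental moulds that look uncoated and vary by batch could be contaminants.

Finally, real coating differences might cause the imbalance. I'll compare it with the cytometer's cell counts and percentage coated, and send her both adjusted and unadjusted estimates.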